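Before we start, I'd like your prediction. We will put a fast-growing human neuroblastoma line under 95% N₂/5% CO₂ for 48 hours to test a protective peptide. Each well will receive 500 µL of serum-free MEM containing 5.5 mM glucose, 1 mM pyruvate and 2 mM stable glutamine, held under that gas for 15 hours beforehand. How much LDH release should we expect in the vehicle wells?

Many would fear that oxygen dissolved in the fresh medium will blunt the insult, but your long equilibration deals with that.

The forecast turns instead on whether cells that normally grow fast will still be doing so during the exposure. Losing part of an energy supply is dangerous in proportion to the work it has to support. When the workload drops, the remainder may be enough.

In your wells the remainder is glycolysis, and much of the workload is protein synthesis, which serum stimulates. With no serum, release may be hardly above the normoxic level. Neuroblastoma cells that are damaged from about 48 hours in full serum can remain largely unharmed through 72 without it. Lower ATP demand is the likely explanation, though it is inferred from inhibitors. Your peptide could then look useless without ever having been tested against real injury.

I can't promise that outcome. It is known from one line, and labs working with some glioma and lung cancer cells see more hypoxic death when serum is cut, for reasons that are untested.

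Make 10% fetal calf serum your default, gassed along with the medium, and avoid any earlier starvation. Check your line with and without it at 24, 48 and 72 hours against matched normoxic plates, subtracting cell-free blanks and lysing separate maximum wells for each condition. Test the peptide where injury is clear but incomplete, with 5 µg/mL cycloheximide alongside, since blocking translation should bring release down towards the normoxic value.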